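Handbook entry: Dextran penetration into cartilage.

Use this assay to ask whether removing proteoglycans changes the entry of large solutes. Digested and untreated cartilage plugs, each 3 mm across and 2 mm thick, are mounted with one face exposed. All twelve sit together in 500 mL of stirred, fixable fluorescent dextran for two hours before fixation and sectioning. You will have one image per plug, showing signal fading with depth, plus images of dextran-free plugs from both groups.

1. Consider whether the tissues could have changed their supply unequally. This can happen when each specimen has its own small depot, such as a soaked bead, and it calls for source readings and earlier sampling. Here every plug shares one stirred bath thousands of times their combined volume. Exposure is equal throughout, so proceed with the single endpoint.

2. Exclude everything outside the cartilage and average the signal in 10 µm layers from the exposed face, because entry runs in that direction.

3. Subtract the matching dextran-free profile, since digestion may alter autofluorescence.

4. Scale every profile to the untreated group's mean first layer. A shared reference preserves real differences in uptake.

5. Calculate the area under each curve and the depth at which signal falls to half its surface value, because amount and reach can change independently.

6. Compare groups with confidence intervals, counting each plug once because its layers are not independent. Attribute differences to the digested matrix, and label them as two-hour values, since penetration may still be advancing.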